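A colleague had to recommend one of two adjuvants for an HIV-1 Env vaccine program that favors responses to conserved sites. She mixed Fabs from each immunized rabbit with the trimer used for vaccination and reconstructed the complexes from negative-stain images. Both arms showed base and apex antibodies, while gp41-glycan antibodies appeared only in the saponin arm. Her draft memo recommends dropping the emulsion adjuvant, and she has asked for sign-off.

Signing now could discard an adjuvant for failing to elicit antibodies that it did elicit. Conserved gp41 responses can escape detection on the immunizing trimer yet appear on a related one. Agreement among the emulsion rabbits offers little protection, since every map shares the same probe.

Before deciding, she should obtain a well-folded, stable trimer that neither arm received, confirming that it retains the gp41 glycan site and reacts with the sera. Every rabbit in both arms needs separate complexes with the two trimers, prepared identically and imaged to similar particle counts. She should tabulate epitopes and disassembly by probe, then credit each rabbit with every site seen on either. The original maps still count, as apex antibodies may not cross-react.

The memo should compare adjuvants on the matched, heterologous and merged results. If the gap closes, it may reflect dominance or detectability. If it persists, competition assays should check the negatives before the emulsion is dropped. There is too little evidence to predict which outcome she will get.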